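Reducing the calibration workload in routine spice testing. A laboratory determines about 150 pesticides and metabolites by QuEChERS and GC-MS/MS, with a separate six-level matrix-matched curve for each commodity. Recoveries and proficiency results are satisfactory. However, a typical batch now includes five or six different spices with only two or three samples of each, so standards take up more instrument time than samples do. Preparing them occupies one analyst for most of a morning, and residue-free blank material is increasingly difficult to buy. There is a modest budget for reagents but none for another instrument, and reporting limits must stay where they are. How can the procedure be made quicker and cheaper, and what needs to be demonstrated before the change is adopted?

Use one four-level curve in a representative spice blend, with analyte protectants (ethylglycerol, gulonolactone and sorbitol) in every vial. Freeze blank extract and working mixes in aliquots to save preparation time.

Before adoption, demonstrate that:

1. Slopes in each spice agree with the shared curve within about 20% for every analyte, particularly oxons and other metabolites, because protectants compensate unevenly. If paraoxon-methyl or fenchlorphos oxon responds poorly, repeat without gulonolactone, which may suppress them in some botanical extracts.
2. Five spikes at the reporting limit and a higher level give 70 to 120% recovery, RSDs within 20% and acceptable ion ratios.
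3. Response holds throughout a full sequence, and stored standards remain stable.
4. Retained positives and proficiency samples give comparable results.

Routinely, bracket the samples and include one reporting-limit spike per spice. Use standard addition, which needs no blank, for failing combinations and results near legal limits.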